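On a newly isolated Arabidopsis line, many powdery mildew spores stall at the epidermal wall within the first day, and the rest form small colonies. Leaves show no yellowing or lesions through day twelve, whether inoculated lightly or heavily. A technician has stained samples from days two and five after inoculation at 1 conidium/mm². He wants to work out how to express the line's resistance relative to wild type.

The leaves remain free of lesions even after heavy inoculation. Day-seven counts per area at about 100 conidia/mm² are needed when resistance accompanies late necrosis, which sparse inoculation can postpone. Here resistance acts from the outset, so his sparse samples are appropriate.

Each germinated spore either enters or fails, so the day-two penetration rate is successful entries ÷ germinated spores. Each isolated colony then grows from one successful spore, so day-five reproduction is conidiophores ÷ colonies scored. He should calculate both for each plant and compare them with wild type as usual.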